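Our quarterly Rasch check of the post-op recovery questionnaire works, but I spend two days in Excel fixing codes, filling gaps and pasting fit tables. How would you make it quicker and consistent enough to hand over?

I'd replace the Excel work with one R script and a Quarto report that reads the untouched export and produces the finished Word document. Expect a few days to build it, then perhaps an hour or two each quarter, mostly spent reviewing results.

Put your code fixes in a lookup file listing each item, raw value and cleaned value, including missing codes and reverse scoring. Keep individual corrections in a second file with the record ID, new value and reason. Have the script stop and list any unknown codes, duplicate records or missing columns, so your successor doesn't have to spot them.

Stop filling gaps, unless you are recovering the real answer from the form. Rasch estimation uses whichever items each patient answered, and inserted values can distort fit. Leave them as NA and report missingness by item.

Fit the same model you use now, with TAM or eRm, and have the report show item fit, threshold order, reliability, targeting and change from a fixed reference calibration. Set the flags once, for example mean squares outside 0.6 to 1.4 and item drift above 0.5 logits. If you compare recovery between quarters, anchor the item parameters to that reference. If you already use Winsteps, you could keep it and have R call it in batch mode. If your successor won't touch code, Power Query can replay the cleaning inside Excel, though the reporting will stay more manual.

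Before switching, run last quarter's cleaned data through the script to check that it matches your results, then run the raw export. That separates software differences from the effects of new cleaning rules and unfilled gaps. Lock the package versions with renv and write a page explaining how to run it and what to do about each flag. Then have your colleague do the next quarter from that page while you watch, and add whatever they have to ask.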